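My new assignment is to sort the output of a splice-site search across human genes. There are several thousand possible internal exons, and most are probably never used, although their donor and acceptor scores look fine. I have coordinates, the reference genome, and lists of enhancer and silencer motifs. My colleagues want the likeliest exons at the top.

My first thought was to extract the candidates and tally motifs. That would confuse a favorable region with a favorable exon. Genuine exons generally differ from the introns beside them, and pseudo-exons mostly do not, so each candidate needs its own baseline. I expect this to help most for silencers.

I therefore need three sense-strand segments per candidate: the exon minus 3 nucleotides at either end, intronic positions −120 to −21, and intronic positions +7 to +106. For each list, I will scan them separately and record the share of bases lying within any match. That gives De for the exon and Di for the two flanks together. My score is (De − Di) / max(De, Di), set to zero when both vanish. Enhancer values above about +0.14 and silencer values below about −0.22 are starting cutoffs, which I will tune by cross-validation on labeled examples.

Antisense Alu candidates need Alu pseudo-exons as their comparison, because unused copies also score well on silencers. I will keep weak scorers on file, since rarely included exons may be among them.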